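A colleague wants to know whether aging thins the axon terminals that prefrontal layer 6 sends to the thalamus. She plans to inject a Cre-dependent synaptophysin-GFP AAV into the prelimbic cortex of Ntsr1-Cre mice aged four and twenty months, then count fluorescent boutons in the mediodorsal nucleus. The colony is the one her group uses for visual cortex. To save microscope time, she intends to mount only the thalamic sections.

Fluorescent boutons come from whichever infected neurons express Cre, so these counts depend on what the line labels in prelimbic cortex. Labs disagree about that. Founder GN220 has given sparse layer 5a cells with dense accumbens axons and nothing in layer 6, while a line listed as GN209 has given mostly layer 6 corticothalamic cells. With only thalamic sections, she could mistake a good injection for a failed one.

She should look up her founder, though it may not predict the outcome, and inject a Cre-dependent reporter into the deep prelimbic layers of three adults. Motor cortex injections will check the line and virus. She should immunostain the reporter to reveal thin axons, and counterstain for calbindin (layer 2/3), Ctip2 (5b and 6) and FoxP2 (6). Above all, she must count cells within and above layer 6 and image the accumbens alongside the thalamus. An injection labeling under about 100 cells needs repeating before any projection is called absent.

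She should commit the aged mice if layer 6 cells and thalamic axons dominate, and otherwise put FoxP2-Cre through the same pilot.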